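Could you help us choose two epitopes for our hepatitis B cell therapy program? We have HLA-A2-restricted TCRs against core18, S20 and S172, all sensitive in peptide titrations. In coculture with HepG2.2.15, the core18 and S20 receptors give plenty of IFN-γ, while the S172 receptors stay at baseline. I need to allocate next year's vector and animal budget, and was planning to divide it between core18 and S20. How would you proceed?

A coculture signal arises when the target makes enough antigen, processes it and displays enough peptide to trigger that particular TCR. Pulsing skips the processing, and an S20 response cannot vouch for S172, although both come from envelope. S172 receptors can miss HepG2.2.15 yet recognize infected HLA-A2-positive HepaRG, so hold the budget until you have retested.

1. Run all three specificities on S-transfected HLA-A2-positive HeLa, envelope-rich HepG2-SML and HepG2.2.15, adding core-transfected HeLa for core18 and antigen-negative controls for both backgrounds.
2. Titrate TCR-positive effectors from 1:1 to 1:50 and measure IFN-γ and viability, allowing 72 hours for hepatoma cells.
3. Count a failure only on targets that another receptor against that epitope recognizes specifically. Exclude receptors that react without antigen.
4. Confirm each epitope's best candidates on infected liver cells, and fund on that basis.

Low envelope combined with modest avidity could explain your blank, and cell background may contribute. The evidence covers only two S172 receptors, so yours need their own test before you back or abandon them.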